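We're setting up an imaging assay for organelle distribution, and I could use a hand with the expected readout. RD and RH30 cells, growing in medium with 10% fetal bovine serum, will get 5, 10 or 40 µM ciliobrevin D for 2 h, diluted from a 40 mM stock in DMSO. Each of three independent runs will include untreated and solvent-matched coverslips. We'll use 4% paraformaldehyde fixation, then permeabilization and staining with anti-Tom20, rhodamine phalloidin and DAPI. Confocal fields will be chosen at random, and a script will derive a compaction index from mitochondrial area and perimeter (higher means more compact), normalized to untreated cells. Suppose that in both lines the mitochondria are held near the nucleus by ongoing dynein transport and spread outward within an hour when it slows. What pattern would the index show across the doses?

I'll start with the solvent. A 40 mM stock gives 0.1% DMSO at 40 µM, 0.025% at 10 µM and about 0.013% at 5 µM. Those amounts are unlikely to rearrange mitochondria, and the matched coverslips would reveal it if they did.

Next I compare the doses with the potency. Ciliobrevin D generally needs tens of micromolar to inhibit dynein strongly in cells, so this series should run from marginal to substantial inhibition. A millilitre at even 5 µM contains 5 nmol, vastly more than the dynein on a coverslip, so the target cannot use up the drug. Serum is a more plausible sink, since 10% supplies roughly 30–40 µM albumin, which can bind a hydrophobic compound. That could weaken the lower doses. To erase the top-dose response, it would have to reduce free drug to a few micromolar or less. Because the compound is active in serum-containing cultures at around this dose, I expect some loss of potency with a response remaining.

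Then I compare the times. A small, permeable inhibitor should act within minutes to tens of minutes, and spreading takes under an hour by your assumption, so two hours is enough. Ciliobrevin can dampen outward transport too, but your premise is that spreading proceeds when dynein slows. Inhibition is reversible, yet a brief rinse before fixation is far too short for mitochondria to regroup over many micrometres. As the cluster opens, its outline gains perimeter relative to area, lowering compaction.

I therefore expect a dose-dependent fall in both RD and RH30. Untreated cells will be 1 by definition and solvent controls close to 1, with little or no decrease at 5 µM, a modest decrease at 10 µM and the clearest decrease at 40 µM. The two lower doses may be hard to distinguish, and the size of the fall may differ between lines.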